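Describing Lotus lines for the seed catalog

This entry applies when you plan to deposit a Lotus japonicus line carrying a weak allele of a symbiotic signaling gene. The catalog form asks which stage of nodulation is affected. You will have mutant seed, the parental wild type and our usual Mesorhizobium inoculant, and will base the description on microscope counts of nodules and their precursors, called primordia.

Score the line with two effective bacterial strains before completing the form. In Medicago truncatula, the weak mutant nsp2-3 lags early with Sinorhizobium meliloti 1021 but not visibly with S. medicae WSM419, while wild-type timing matches. That is not established for Lotus, but the same behavior would make a single-strain entry misleading.

1. Choose a second effective strain. If none is known, first try the candidate giving the highest wild-type shoot dry weight under low nitrogen, since growth there reflects nitrogen fixation.
2. Sow twice the usual seed, because each strain needs its own mutant and wild-type groups.
3. Inoculate five-day-old seedlings with each strain separately at an OD600 of 0.1, keeping age and inoculum density comparable.
4. Record stages and count primordia and nodules on days 4 and 10, to catch early lags against the matching wild type.
5. Look again on day 18 or later, to distinguish slow nodulation from none and find later defects.
6. Enter results by strain. Write "strain-dependent" if the mutant's gap from wild type changes, and otherwise list the phenotype for both strains tested.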